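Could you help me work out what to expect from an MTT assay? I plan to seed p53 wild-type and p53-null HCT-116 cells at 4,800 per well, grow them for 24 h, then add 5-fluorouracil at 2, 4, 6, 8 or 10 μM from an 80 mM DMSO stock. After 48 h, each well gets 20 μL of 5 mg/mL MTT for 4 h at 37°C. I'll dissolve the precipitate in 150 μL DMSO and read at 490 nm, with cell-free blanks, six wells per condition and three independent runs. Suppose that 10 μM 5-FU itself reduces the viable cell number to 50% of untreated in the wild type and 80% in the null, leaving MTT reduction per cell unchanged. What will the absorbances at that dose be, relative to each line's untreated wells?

What the reader sees is dissolved formazan, so I start with what sets its amount: the number of viable cells multiplied by the MTT each one reduces. The second factor is fixed by your supposition. Reading at 490 nm is off the absorbance peak, which lowers all the signals by the same proportion and leaves the ratios intact. At these concentrations, 5-FU neither absorbs there nor reduces MTT appreciably, and the blanks account for the medium and reagent background.

If 5-FU did nothing at all, could the treated wells still read low? The obvious candidate is the DMSO that comes in with it. However, 10 μM from an 80 mM stock is an 8,000-fold dilution, giving 0.0125% DMSO. Effects on growth generally need several tenths of a percent or more, so I have a margin of some tens of times. The treated wells would look like the untreated ones. The 150 μL added at the end arrives after the formazan has formed and goes into every well.

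I also wonder whether crowded controls could hide part of the difference. With a doubling time of around 20 to 24 h, 4,800 cells become roughly 30,000 to 60,000 by 72 h. That is a well-filled well, but an ordinary endpoint for this assay, with 100 μg of MTT available. Serious compression would require the controls to run short of reagent or exceed the reader's linear range, and I see little reason to expect either, particularly with the lower absorbance at 490 nm.

So I expect blank-subtracted absorbances at 10 μM of about 0.50 of untreated for the wild type and about 0.80 of untreated for the null. Normalising each line to its own untreated wells removes baseline differences in growth and metabolism, and the null will correctly appear less sensitive.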